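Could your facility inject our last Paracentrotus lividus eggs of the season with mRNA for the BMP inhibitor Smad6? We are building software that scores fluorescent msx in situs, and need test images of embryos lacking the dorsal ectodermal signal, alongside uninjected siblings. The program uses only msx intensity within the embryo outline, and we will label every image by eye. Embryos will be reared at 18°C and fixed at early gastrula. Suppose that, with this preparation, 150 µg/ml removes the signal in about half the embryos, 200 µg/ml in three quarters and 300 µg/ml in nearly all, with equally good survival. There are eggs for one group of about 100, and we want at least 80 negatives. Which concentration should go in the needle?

There is one group of about 100 eggs, and at least 80 must end up as negative images. On the stated rates, 150 µg/ml gives about 50 and 200 µg/ml about 75, both short even before losses. Only 300 µg/ml can be expected to reach the target, so what matters is whether anything between needle and image makes those embryos unsuitable.

Some eggs will receive too little mRNA or be damaged by injection. The quoted rates for this preparation should already include uneven delivery, and survival is equally good across doses, so lowering the concentration would recover nothing.

Once translated, abundant Smad6 could inhibit Nodal signalling as well as BMP signalling, giving embryos that lack msx for a less specific reason. That would matter in a study of the pathway. Here the software needs only an embryo without the signal, and the route by which it disappeared never enters the measurement.

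By early gastrula at 18°C, injected embryos may be radialized or slightly delayed. A program that learned shapes could use this as a shortcut, but this one reads only msx intensity within the outline, and a radialized embryo still has a usable outline. Any embryo retaining some expression will be labelled by eye, so it will not silently contaminate the negative set.

The embryos then pass through fixation, hybridization and washes, where they can stick to plastic or leave with the discarded liquid. This is the likeliest way to fall below 80, and it favours starting with as many negatives as possible. Failed staining could also mimic a negative, but the uninjected siblings would reveal that.

The needle should contain 300 µg/ml for the whole group. I would stain the siblings in parallel with the same probe mix and imaging settings, and do the washes under a dissecting microscope to limit losses. I am very confident in the concentration, and reasonably confident of getting 80 negatives, provided total losses stay below roughly fifteen percent.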